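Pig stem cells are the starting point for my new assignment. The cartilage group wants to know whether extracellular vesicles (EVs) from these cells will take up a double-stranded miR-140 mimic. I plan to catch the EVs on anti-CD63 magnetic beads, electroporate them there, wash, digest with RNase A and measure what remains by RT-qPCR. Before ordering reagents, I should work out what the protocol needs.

I'll block the EV-beads before they meet any mimic, using 25 µg/mL poly(A) carrier RNA in electroporation buffer for 5 minutes at room temperature.

My instinct would be to trust the RNase. But with HEK-293 EVs on anti-CD81 polystyrene beads, mimic adsorbs to the beads even without a pulse, and some survives both washing and digestion. RT-qPCR counts it as cargo, which shrinks the pulsed-to-unpulsed ratio. Poly(A) removes part of that background, while extra washes add little. My vesicles and antibody differ, so I'll treat the same problem as a live possibility.

After blocking, I'll add mimic to 10 ng/µL, pulse, and ice in 5 mM EDTA for 45 minutes. Then I'll wash once with 200 µg/mL RNase A in TE and rotate in fresh solution for 20 minutes at room temperature. I'll report mimic relative to U6 RNA and an identically treated unpulsed control.

The first run will also include unpulsed EV-beads without poly(A), given the same cleanup. If the blocked unpulsed sample shows less mimic, as I expect, poly(A) stays in the cartilage protocol.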